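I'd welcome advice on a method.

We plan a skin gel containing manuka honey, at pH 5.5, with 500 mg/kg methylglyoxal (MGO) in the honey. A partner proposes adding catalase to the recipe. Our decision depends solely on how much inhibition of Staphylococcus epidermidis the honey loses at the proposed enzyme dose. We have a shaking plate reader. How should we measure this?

Comparing samples with and without a blocker can go wrong when the difference is assigned to one target, because side actions are included. In neurons, a calcium channel blocker may also reshape the voltage spike, distorting that channel's apparent contribution. Similarly, catalase can weaken MGO's inhibition, so calling its whole effect peroxide activity can overstate that activity.

It may well weaken yours. But you want the total cost of adding catalase, and any lost MGO activity properly belongs in that total.

Use the straightforward paired comparison. Dilute the honey across 1–32%, with and without catalase in the proposed proportion. Record for 24 hours, since low manuka doses mainly lengthen lag. Measure each delay against broth with the same enzyme treatment, and report the difference as inhibition lost on adding catalase.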